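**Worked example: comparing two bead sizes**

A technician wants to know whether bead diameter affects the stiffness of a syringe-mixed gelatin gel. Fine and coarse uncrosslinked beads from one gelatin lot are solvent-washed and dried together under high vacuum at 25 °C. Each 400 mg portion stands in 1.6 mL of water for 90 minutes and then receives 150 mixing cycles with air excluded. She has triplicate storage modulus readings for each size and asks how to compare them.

High-vacuum drying can lower gel stiffness when beads are sheared as soon as they meet water, because it slows the hydration that lets their surfaces bond. These portions stood in water for 90 minutes, longer than the hour used to remove that lag, so the drying route matters little and needs no change.

The ordinary analysis therefore applies. Calculate the mean and standard deviation for each size, and report the ratio of the means with its uncertainty. With concentration, cycle count and air matched, a clear difference can reasonably be attributed to bead size.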